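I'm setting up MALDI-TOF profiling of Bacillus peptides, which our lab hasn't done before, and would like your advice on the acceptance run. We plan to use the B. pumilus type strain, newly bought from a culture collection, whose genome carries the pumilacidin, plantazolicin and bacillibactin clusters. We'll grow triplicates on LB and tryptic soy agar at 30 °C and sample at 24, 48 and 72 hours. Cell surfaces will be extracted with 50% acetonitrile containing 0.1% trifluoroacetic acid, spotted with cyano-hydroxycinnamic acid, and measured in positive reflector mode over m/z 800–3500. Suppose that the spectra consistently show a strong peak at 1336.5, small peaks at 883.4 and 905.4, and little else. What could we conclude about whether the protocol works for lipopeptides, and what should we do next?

The peak at 1336.5 fits protonated plantazolicin, while 883.4 and 905.4 tentatively fit protonated and sodiated bacillibactin, expected near 883.26 and 905.24. Neither compound is a lipopeptide. Pumilacidins should form a series about 14 Da apart, with sodium and potassium adducts, at roughly m/z 1030–1130.

It is tempting to blame the protocol for that gap. However, your range covers these ions, the solvent and matrix normally suit surfactin-family compounds, and two media over three days make a missed production window unlikely. Poor recovery or ion suppression remains possible, since detecting chemically different peptides doesn't exclude either.

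But a sound protocol would give these same spectra if the strain made little or no pumilacidin. A gene cluster doesn't establish production, and type strains are chosen as taxonomic references. Buying a fresh culture makes a mix-up unlikely, but cannot exclude an inherited synthetase or regulatory defect. Bacillibactin, if confirmed, would argue against failure of the shared activating enzyme Sfp, while leaving those other defects open.

The run would therefore show that you can detect some peptides, but would neither pass nor fail the protocol for lipopeptides, because no sample is known to contain any.

I would repeat it unchanged with two controls. First, grow and extract a verified producer alongside, such as the surfactin-producing B. subtilis ATCC 21332. Second, spot a modest amount of surfactin standard both alone and mixed with your B. pumilus extract, to test detection and suppression. Accept the protocol for this lipopeptide family if the producer and both standard spots give the expected series.

I expect they will, which would point to low or absent production by your type strain under these conditions. I am fairly confident in the method, but only moderately confident in that explanation until the controls are run.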